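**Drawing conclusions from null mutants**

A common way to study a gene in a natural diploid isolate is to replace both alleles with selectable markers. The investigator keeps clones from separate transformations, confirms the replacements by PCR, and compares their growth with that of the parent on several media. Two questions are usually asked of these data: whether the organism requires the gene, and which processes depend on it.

A quick verdict could label an essential gene dispensable and give it a phenotype belonging to other variants. Editing sometimes causes chromosome-scale loss of heterozygosity (LOH). If only cells with LOH tolerate the deletion, independent clones will all carry it, unnoticed by locus PCR. How often this happens is unknown, so each set of mutants needs checking.

Sequence the immediate parent, every null, and controls comprising single-allele deletions and other edits made by the same technique. At the parent's heterozygous positions, plot the fraction of reads bearing the alternate allele along each chromosome. Sustained shifts from 0.5 to 0 or 1 reveal LOH. Then estimate copy number in roughly 500-base windows as 2 × window depth / median nuclear depth, which distinguishes copy-neutral LOH from chromosome loss. Similar LOH rates in controls implicate the technique, whereas restriction to nulls suggests selection.

Nulls with otherwise parental genomes establish dispensability under the conditions tested. When all carry extensive LOH, their phenotypes are confounded, and essentiality must be tested by withdrawing a covering copy from a verified heterozygous strain and sequencing the survivors.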